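In visual search, response priming can look completely tied to target position when it is not. Repeating the previous trial's response saves tens of milliseconds if the target stays in place, and virtually nothing if it moves. Yet responses from two or more trials back give some benefit even at different positions. The usual comparison of each trial with its predecessor misses this transfer, and leads you to a strictly position-specific model that fits considerably worse.

This happens in sparse colour pop-out search with frequent position repeats. Be alert whenever targets move, responses recur, and you are about to infer position specificity from a null effect one trial back.

Response priming is better described as a starting bias towards recent responses than as a change in evidence accumulation rate or non-decision time. Why its transfer is delayed is unknown. Possibly each response is stored with a memory of the target's position that blurs with age. A model of such blurring reproduces the lag pattern, but fits somewhat worse than a fixed distance gradient. Alternatively, a weak general benefit could exist at every lag but be cancelled at lag one by a tendency to switch responses when the target moves.

When modelling this priming, use the whole trial history and allow partial transfer. In an evidence-accumulation model, give each position its own starting point. After each trial, shift the starting points towards that trial's response, most at the target's position and less with increasing distance, letting older updates fade. Fit this graded rule alongside complete transfer and strict specificity, keeping the colour and position priming rules the same, and compare AIC. In sparse pop-out search, the graded rule fits considerably better than both extremes, although that establishes partial transfer more firmly than a decline with distance. The advantage does not extend to colour priming, where a position-independent rule fits best.

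A workable way to see the pattern is to plot the switch-minus-repeat benefit for lags 1 to 8, separately for locations that then held the target, a distractor or nothing. Overlay the model's predictions, because even the graded rule slightly overpredicts transfer at lag one and underpredicts it later.

Delayed transfer may also occur in other search tasks, including those with independently randomised positions, so check your own data before assuming specificity. Compute each participant's switch-minus-repeat benefit at changed target positions, with group confidence intervals, for lag one and for lags 2 to 8 pooled. If both intervals exclude a meaningful benefit, keep a position-specific model; otherwise, do not claim strict specificity, and compare partial transfer with both extremes.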